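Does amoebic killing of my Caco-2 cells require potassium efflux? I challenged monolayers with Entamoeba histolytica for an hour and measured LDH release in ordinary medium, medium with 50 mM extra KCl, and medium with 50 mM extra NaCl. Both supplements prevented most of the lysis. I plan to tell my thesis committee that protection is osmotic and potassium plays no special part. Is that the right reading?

Two salts can give the same low LDH signal when both are near their maximum effect, even if one gets there at a much lower dose. NaCl is not inert in amoebic killing, and 50 mM can block most lysis. Your comparison could therefore conceal a roughly threefold advantage for potassium. You need to find how much of each salt gives half-maximal protection, its IC50.

Run KCl, NaCl and choline chloride in twofold dilutions from 50 mM down to about 1.5 mM added, plus unsupplemented wells. Run potassium sulfate at half those molarities to supply equal potassium without chloride. Note your basal potassium, usually about 5 mM.

Add the salts just before the amoebae and keep your one-hour endpoint. Give every dose a parasite-free partner well, subtract its release, and drop doses that cause injury alone. Set unsupplemented killing to 100%, then fit:

killing = B + (100 − B)/(1 + (c/IC50)^h)

Here c is added cation, B is the lower plateau and h is the slope. Report plateaus and confidence intervals.

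Now divide each control's IC50 by the KCl value. Ratios reliably above one, with the two potassium salts similarly potent, support potassium selectivity. For later single-dose work, use roughly the geometric mean of the IC50s for KCl and the strongest control, provided their curves have similar shapes.

I would leave out the word "osmotic," because nobody has settled whether the controls act osmotically or through channels. A thallium flux assay can show whether they suppress channel activation. The amoebae also experience the salts, so test the host's role by silencing its channels or applying blockers and washing before challenge. Check that potassium loss comes before lysis, too.

The evidence for this behavior is limited to immortalized cells and one parasite. If you change cell type or trigger, titrate again with both controls.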